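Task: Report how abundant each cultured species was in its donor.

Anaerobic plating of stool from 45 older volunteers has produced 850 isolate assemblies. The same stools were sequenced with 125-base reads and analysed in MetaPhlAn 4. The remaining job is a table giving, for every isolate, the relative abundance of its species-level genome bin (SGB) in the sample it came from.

The usual approach takes the nearest SGB by average nucleotide identity (ANI), but MetaPhlAn's markers may place that organism elsewhere. Entire bins can be affected despite strong matches and identical database releases, filling your table with spurious zeros or misattributed values.

1. Obtain starting labels from FastANI against the release's centroids, accepting best hits above 94% ANI and 30% aligned fraction.
2. Pick all failures plus three to five random isolates from every bin. This sample size is unvalidated, so enlarge it if in doubt.
3. Simulate 125-base reads at tenfold coverage for each isolate separately, and analyse them with the stool pipeline's version, database and settings.
4. Preserve labels that MetaPhlAn confirms. Switch a whole bin when every tested member returns the same alternative. For inconsistent bins, run all members and label them individually.
5. Recover ANI failures through their MetaPhlAn calls, discarding only those unassigned by both.
6. Note both labels and your decision, then look up abundances by the complete identifier, including any group suffix.

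Review frequently plated species that still show only zeros. Write "unknown" if their simulated reads also escape detection.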